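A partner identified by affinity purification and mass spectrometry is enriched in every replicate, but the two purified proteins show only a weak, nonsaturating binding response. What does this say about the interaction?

Most likely the two proteins belong to the same complex in cells, but the purified pair lacks something needed for tight binding. Reproducible enrichment establishes association without proving direct contact. A nonsaturating response could be weak specific binding or nonspecific sticking, and it cannot give a reliable Kd.

I would consider these explanations in order:

1. A third component bridges or stabilizes the interaction. Look for proteins that consistently copurify, then deplete the best candidate or add it to the binding assay. Repeating the purification with Benzonase tests for a nucleic acid bridge.

2. The interaction is direct but weak. Oligomerization or high local concentration on beads can preserve a complex with a Kd of tens of micromolar. Extend the titration toward 100 to 200 µM, if solubility permits, and look for curvature.

3. A modification or cofactor is missing, particularly if the proteins came from bacteria. Check whether phosphatase treatment abolishes copurification, and try full-length proteins from insect or mammalian cells with any likely metal or nucleotide.

4. One purified protein is inactive or obstructed. Check both by size exclusion chromatography, test a known ligand, and move the tag or reverse which protein is immobilized. If the partner is a noncovalent homodimer, the site may be exposed on free subunits in lysate but buried in the purified dimer in either orientation. To test this by SPR, amine-couple the partner sparsely, dissociate it with a brief pulse at pH 2 to 3, confirm that the immobilized signal halves, and inject bait again. Acid can make proteins sticky, so check that an unrelated protein does not bind.

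5. The enrichment is reproducible background. This matters most for chaperones, ribosomal proteins and other abundant species, so compare against an unrelated tagged bait and consult the CRAPome database.

The quickest informative experiment is the extended titration alongside an unrelated control protein, using 150 mM salt and 0.05% Tween 20 for a surface assay. A similar response from the control suggests sticking, whereas a selective response that approaches saturation and is competed by soluble bait supports direct binding. Loss of binding with a folded interface mutant is stronger evidence still.

If that remains ambiguous, try crosslinking mass spectrometry on the native complex to identify neighboring subunits. For now, describe the protein as a copurifying partner whose direct binding is unconfirmed.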